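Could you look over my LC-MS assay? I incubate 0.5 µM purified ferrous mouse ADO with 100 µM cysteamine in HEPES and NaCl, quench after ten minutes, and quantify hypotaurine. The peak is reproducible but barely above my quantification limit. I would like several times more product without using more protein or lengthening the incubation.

Run the incubation in 55% glycerol. Your substrate is far below the millimolar KM, so product formation follows kcat/KM, which this much glycerol raises about sevenfold. It apparently encourages cysteamine to grip the iron through both its thiolate and its amine. Aqueous buffer forgoes that gain, and a small splash of glycerol recovers little of it.

1. Per mL, use 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Water, enzyme and substrate make up the rest. Count glycerol arriving with the protein.
2. Omit BSA, sucrose and PEG-200, which inhibit.
3. Mix well, equilibrate with air at 25 °C, add ADO, and start with fresh cysteamine. Aerate gently.
4. Take early time points at 0, 40 and 55%, each with a no-enzyme blank. The effect has little independent confirmation, so this check matters.
5. Dilute before injection and prepare hypotaurine standards for each glycerol level. Glycerol alters ionization, so raw peak areas can mislead.

Adopt whichever condition quantifies best after dilution, and hold it constant across samples.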